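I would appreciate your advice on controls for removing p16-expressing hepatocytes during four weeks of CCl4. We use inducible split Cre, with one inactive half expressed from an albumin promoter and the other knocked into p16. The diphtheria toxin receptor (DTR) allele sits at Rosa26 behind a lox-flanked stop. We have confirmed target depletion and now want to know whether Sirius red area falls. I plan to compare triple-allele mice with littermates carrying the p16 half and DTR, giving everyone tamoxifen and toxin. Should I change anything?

A tissue driver can add its own toxin-dependent fibrosis when it removes a stop by itself across an abundant lineage. That is the concern in two-stop Cre/Dre designs. Albumin-driven Dre leaves most hepatocytes behind one possibly leaky cassette, while those in Dre-negative controls mostly retain two. There, the broad driver plus DTR is the control to favor.

Your albumin allele makes only an inactive half of Cre, which cannot excise anything alone. Hepatocytes that never express the p16 half keep the same intact stop in both groups. Any read-through of that stop is therefore already represented in your control.

Go ahead with the littermates you chose, which also match the p16 knock-in. Give both groups the same tamoxifen, toxin and CCl4 schedules, balance them for sex and age, and collect the livers at the same interval after the last dose. Score Sirius red blind to genotype in matching lobes, and compare the groups with each mouse as one observation.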